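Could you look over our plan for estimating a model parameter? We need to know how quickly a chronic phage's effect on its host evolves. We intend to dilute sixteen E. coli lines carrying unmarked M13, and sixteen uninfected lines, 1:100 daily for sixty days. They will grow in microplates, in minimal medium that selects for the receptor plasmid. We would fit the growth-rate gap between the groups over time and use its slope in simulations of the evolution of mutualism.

Your slope describes an evolving infection only if the phage stays. Under this regime M13 can vanish from most lines, even if it initially speeds growth and the plasmid is retained. The cause hasn't been settled. Since hosts also improve independently, you could get a smooth, convincing fit from bacteria that no longer carry phage.

1. Supply susceptible hosts from the first transfer. Dilute an overnight culture of uninfected ancestor 1:100, then mix 2 µl of it with 2 µl of the preceding culture and 196 µl of medium. These roughly 1% fresh hosts maintain M13. About 50% also works, but replaces half the population whose evolution you want to measure.
2. Treat the sixteen uninfected lines identically, so that immigration doesn't differ between groups.
3. Freeze all thirty-two populations at the outset and whenever you measure growth.
4. At those times, spot 2 µl of each cell-free filtrate onto 0.7% LB top agar containing 200 µl of uninfected ancestral culture. Run PCR for phage genes on populations giving negative spots. A positive control-group line indicates contamination.
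5. Report any losses separately, and leave out measurements taken after a line's last positive sample when fitting the effect of infection.
6. Recover phage from several time points and measure its effect on both the ancestor and the hosts it lived with. Retained phage can evolve to harm the ancestor while co-resident cells grow well, which your original gap could misrepresent as mutualism.
7. Put the daily addition into the model. It creates gene flow and horizontal transmission, so your estimate won't describe a closed population with purely inherited infection.

Plain dilution would be appropriate if you wanted to estimate persistence in a closed population. For the parameter you need, run supplemented lines and fit only the intervals in which you have confirmed the phage.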